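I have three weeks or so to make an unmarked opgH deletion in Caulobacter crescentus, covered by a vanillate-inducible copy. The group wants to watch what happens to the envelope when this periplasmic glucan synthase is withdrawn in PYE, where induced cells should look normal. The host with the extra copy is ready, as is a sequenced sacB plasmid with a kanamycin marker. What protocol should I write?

It is tempting to let the final experiment set the conditions for making the strain. But those conditions are only known to suit settled cultures. A cell with an altered protective system may manage there until it is also asked to take up DNA and grow out alone on a selective plate.

Periplasmic glucans protect the envelope against low osmolarity, and PYE supplies little solute. That is probably why OpgH depletion strains can be impossible to recover in it, even with inducer present. I could spend my three weeks screening and finish with no strain and unfounded doubts about the host.

So the protocol will specify M2G with 0.5 mM vanillate for every culture and plate, at 30°C. For plates, I will autoclave agar in water (1.5% final), cool it, and add M2 salts, 0.5 mM MgSO4, 0.5 mM CaCl2, 10 µM FeSO4-EDTA and 0.3% glucose, along with inducer and the selective agent. I will schedule three to five days per plating and genotype about 24 sucrose-resistant, kanamycin-sensitive colonies with outside primers. The cells stay on M2G until I have a deletion whose vanillate dependence is confirmed by spot dilution, and then the group can have it for PYE.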